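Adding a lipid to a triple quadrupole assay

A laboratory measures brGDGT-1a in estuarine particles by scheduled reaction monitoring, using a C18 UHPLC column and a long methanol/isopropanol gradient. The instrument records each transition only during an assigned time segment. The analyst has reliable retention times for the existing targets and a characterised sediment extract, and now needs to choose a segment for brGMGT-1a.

The new target is branched, which matters because the early elution of bridged isoprenoids is no guide to its position. Schedule precursor m/z 1020.0 across brGDGT-1a and well past the following minute, expecting twin maxima approximately 0.4 and 0.7 minutes behind it. An early segment would leave them unrecorded. These offsets have limited support, so first run the characterised extract unscheduled and measure them. Collect product-ion spectra for both maxima as well: isomeric brGDGT-1b sheds a complete alkyl chain easily, while the bridged lipid does not.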